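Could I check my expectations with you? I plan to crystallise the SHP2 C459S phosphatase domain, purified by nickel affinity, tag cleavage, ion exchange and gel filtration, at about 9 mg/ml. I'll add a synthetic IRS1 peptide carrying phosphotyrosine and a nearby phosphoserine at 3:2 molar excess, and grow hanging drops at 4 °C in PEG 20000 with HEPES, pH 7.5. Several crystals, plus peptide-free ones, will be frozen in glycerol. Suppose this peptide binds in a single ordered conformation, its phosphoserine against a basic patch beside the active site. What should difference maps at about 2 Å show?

You should see continuous positive difference density for the peptide running across the active site, with two strong phosphate peaks. One will sit at the end of the tyrosine ring, deep in the catalytic pocket, cradled by the P-loop backbone amides and Arg465 next to Ser459. The other will join the serine side chain, within hydrogen-bonding distance of the basic patch. At 2 Å, both should look roughly tetrahedral, although the peptide's ends may fade.

Could the phosphates come off while the crystals grow? That would need a catalyst, because both esters are very stable at pH 7.5 and 4 °C. C459S removes the nucleophile that SHP2 needs, and three chromatography steps should leave very little contaminating phosphatase. With roughly 0.25 mM protein and 0.4 mM peptide, a trace of hydrolysis would hardly affect occupancy, particularly as the pocket selects for peptide that retains its phosphotyrosine. So I wouldn't expect phosphate loss to alter your maps.

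The peptide supply also looks adequate, since that excess should fill most sites if the affinity is in the low micromolar range. Your peptide-free crystals should show only solvent or small ions in those positions, with no connecting chain.

Calculate the maps before building the peptide, and you should be able to trace its bound core and place both phosphates directly.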